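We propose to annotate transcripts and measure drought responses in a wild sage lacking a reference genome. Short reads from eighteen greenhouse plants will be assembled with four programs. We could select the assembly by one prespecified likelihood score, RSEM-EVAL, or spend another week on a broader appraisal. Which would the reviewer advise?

Prespecifying a criterion looks rigorous, but it hides how much the outcome owes to that criterion. The same molars can overshoot a predicted size when measured by length and undershoot it by area.

Your score is just such a choice of ruler. Though it penalizes size, RSEM-EVAL tends to reward completeness while excusing duplication and misassembly, so you could end up dividing drought responses among redundant contigs.

Take the week. TransRate, which prefers correctness but excuses fragmentation, can nearly invert the ranking, so either score alone may preordain the winner. Since labs disagree about this, compare both on identical reads. Measure full-length recovery by proteins spanned by single contigs, and redundancy by duplicated BUSCO genes. Remove clearly fragmented or incomplete assemblies, then select the leanest of those with comparable completeness.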